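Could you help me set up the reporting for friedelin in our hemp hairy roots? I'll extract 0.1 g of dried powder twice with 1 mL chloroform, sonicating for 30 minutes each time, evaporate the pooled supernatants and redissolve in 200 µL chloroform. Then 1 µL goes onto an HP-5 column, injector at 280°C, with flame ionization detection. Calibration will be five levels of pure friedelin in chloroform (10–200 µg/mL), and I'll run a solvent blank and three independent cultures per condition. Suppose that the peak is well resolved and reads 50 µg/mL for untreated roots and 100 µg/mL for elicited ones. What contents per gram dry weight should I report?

Report 100 µg/g dry weight for untreated roots and 200 µg/g for elicited roots, a twofold increase.

Content is the measured concentration multiplied by the final extract volume and divided by the dry mass. For untreated roots, that is 50 µg/mL × 0.200 mL ÷ 0.1 g. The original 2 mL drops out because you evaporate it, and the injection volume drops out because it is the same for samples and standards. Both readings lie comfortably within your calibration range.

Could the crude extract respond differently from standards in pure chloroform? Flame ionization responds essentially to the carbon being burned and does not suffer the ion suppression seen in electrospray mass spectrometry. Your peak is well resolved, and although coextracted material can alter transfer through the inlet, that effect should be small for a stable ketone at these concentrations and similar in both extracts. Solvent calibration is therefore appropriate.

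Calculate each culture using its actual weighed mass, and report chloroform-extractable friedelin as the mean ± standard deviation of the three cultures.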